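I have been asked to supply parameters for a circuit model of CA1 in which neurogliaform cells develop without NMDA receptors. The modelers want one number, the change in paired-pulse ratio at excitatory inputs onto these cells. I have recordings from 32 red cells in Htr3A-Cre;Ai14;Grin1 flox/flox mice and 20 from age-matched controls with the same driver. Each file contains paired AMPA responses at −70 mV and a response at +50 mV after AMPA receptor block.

The model needs cells lacking NMDA current, and red fluorescence won't guarantee that. With this driver I should expect only about a quarter to lack it, while half keep NMDA/AMPA ratios above 1. A pooled mean could hand the modelers half the real effect.

I'll divide each cell's NMDA peak by its first AMPA peak and split the cells at the lowest control ratio. The parameter will come from cells with no NMDA current, with partial losses reported separately. Cells above the cutoff will be my controls within mutant slices.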